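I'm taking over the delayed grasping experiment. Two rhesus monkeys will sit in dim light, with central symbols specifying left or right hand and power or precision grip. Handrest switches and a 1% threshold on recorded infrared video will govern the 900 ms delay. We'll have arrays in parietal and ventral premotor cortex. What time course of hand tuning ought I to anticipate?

It's tempting to sketch a sensory peak followed by a planning plateau. But both labels assume that nothing else separates the conditions, and all I have is a rule excluding big departures. Small departures can point the same way trial after trial, so they remain in the mean as noise cancels.

One monkey might flex a finger whenever its right hand is called. That could probably give me a brief peak in both areas, which I'd wrongly assign to the symbol. Sustained premotor tuning is the safer expectation. The peak may vary between animals, and a quiet one could show very little parietal hand tuning before moving.

So my first figure will be behavioural. I'll reference each hand's luminance and position to the pre-cue period, then run cross-validated linear discriminant analysis on accepted trials, monkey by monkey, through cue and delay. If it predicts the instructed hand better than with shuffled labels, I'll line up each hand's traces with the neural peak. Unless the peak also appears in a monkey with uninformative motion, it goes into my report as possibly movement-related.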